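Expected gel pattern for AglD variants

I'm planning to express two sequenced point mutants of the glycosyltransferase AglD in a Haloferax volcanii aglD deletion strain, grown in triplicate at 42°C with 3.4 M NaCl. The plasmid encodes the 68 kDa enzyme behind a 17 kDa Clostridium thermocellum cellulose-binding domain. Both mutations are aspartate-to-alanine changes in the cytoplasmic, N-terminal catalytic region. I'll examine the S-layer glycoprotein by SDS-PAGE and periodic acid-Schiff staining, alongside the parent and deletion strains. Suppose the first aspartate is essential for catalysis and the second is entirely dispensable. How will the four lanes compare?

We should first ask what the tag does besides providing a handle. Could it obstruct the neighbouring catalytic region or misfold in high salt? It would have to remove nearly all activity to defeat plasmid complementation. This domain folds independently and remains functional in Haloferax, so that is unlikely. Rescue by the second mutant would itself clear the tag, and an unmutated fusion would resolve matters if both failed.

Next we consider SDS and periodate. This acidic protein binds SDS poorly and migrates anomalously, so we compare positions between lanes without converting shifts into sugar masses. Periodate also reacts with sugars that don't depend on AglD, which supplies only the pentasaccharide's final mannose. Any residual staining therefore needs comparing with the deletion before we call it activity. Neither effect changes which lanes match.

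We should see two pairs. The parent and the dispensable-aspartate mutant will show the normal, slower-migrating S-layer band with clear periodic acid-Schiff staining. The deletion and the essential-aspartate mutant will show a slightly faster band with weaker, possibly barely detectable, staining. A parallel Coomassie stain will locate that band and confirm that the protein is still there.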